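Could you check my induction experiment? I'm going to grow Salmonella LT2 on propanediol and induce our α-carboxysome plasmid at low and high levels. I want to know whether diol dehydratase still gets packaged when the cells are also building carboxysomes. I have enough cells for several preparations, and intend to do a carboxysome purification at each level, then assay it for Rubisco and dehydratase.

Add a Pdu purification at each induction level. When LT2 builds both compartments, the carboxysome method returns active Rubisco but no detectable dehydratase activity, so you could mistake a purification effect for failed packaging. The Pdu method recovers the dehydratase activity and misses Rubisco's. Both give intact, similarly sized polyhedra, so neither will look deficient.

Halve each culture before lysis and put one half through each standard protocol, exactly as written. Test every preparation for both enzymes at equal protein, and compare induction levels using the paired results.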